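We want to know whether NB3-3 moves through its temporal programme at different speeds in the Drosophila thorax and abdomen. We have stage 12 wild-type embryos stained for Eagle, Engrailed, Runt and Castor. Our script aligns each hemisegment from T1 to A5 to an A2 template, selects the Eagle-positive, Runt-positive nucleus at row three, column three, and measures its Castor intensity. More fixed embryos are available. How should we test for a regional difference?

The A2 template is the detail that matters, because row three, column three holds different cells in your two regions. In the abdomen it holds NB3-3. In the thorax it holds an additional Eagle-positive neuroblast, provisionally NB3-4, and NB3-3 lies one place further laterally. Eagle, Engrailed and Runt cannot separate the pair, so your script could report a difference between cell types as a difference in timing. Correct the selection before testing anything.

1. Stain new embryos with Msh in place of Runt. Add Deadpan to exclude progeny if you have a fifth channel, but give Msh priority.
2. Mark every Eagle-positive neuroblast. Expect five per thoracic hemisegment and four per abdominal hemisegment, including the NB6-4 glioblast. If the thorax gives four, look for a missed or merged nucleus.
3. Remove the posterior, Engrailed-positive NB6-4 and NB7-3 from the candidates.
4. Select the remaining Msh-negative cell as NB3-3. This is where you measure Castor.
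5. Label its Msh-positive medial neighbour in the thorax as NB3-4, and the Msh-positive anterolateral cell as NB2-4. Store the markers with each label, since maps differ in their use of "NB3-4".
6. Confirm the assignments in sibling embryos. NB3-3 should express Ems and lack Eyeless, whereas NB3-4 should express Eyeless.
7. Check each embryo's abdomen, which should have no neuroblast positive for both Eagle and Msh medial to NB3-3.
8. Average background-corrected Castor intensity by region within each embryo, and test the paired differences with embryos as replicates.

Keep to stage 12, after delamination is complete, because thoracic counts fall later. The fifth cell rests on limited evidence, so hand-score a subset to learn how often you resolve it. Treat your existing thoracic measurements as unassigned, since many probably come from NB3-4.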